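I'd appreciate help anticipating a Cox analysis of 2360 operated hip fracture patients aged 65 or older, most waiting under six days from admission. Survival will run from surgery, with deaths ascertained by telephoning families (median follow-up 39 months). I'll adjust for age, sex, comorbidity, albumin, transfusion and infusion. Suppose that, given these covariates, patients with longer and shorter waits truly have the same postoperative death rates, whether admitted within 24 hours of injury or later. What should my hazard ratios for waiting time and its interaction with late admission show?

The point to consider with surgical delay is immortal time, since patients must survive their wait to be included. That would favour longer waits if survival were counted from admission. Your clock starts at surgery, when the wait is already known, so nobody is credited with guaranteed survival. Deaths before surgery could still leave a hardier group of long waiters, but you have stipulated equal postoperative rates among operated patients given the covariates, and that is the comparison your model makes.

Telephone follow-up will miss some outcomes. This mainly costs precision unless losses depend on both death and waiting time, which nothing here suggests. For a rough sense of scale, 700 deaths and a standard deviation of two days in waiting would give a 95% interval extending about 4% either side of the overall per-day estimate. The interaction will be less precise.

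You should expect waiting-time hazard ratios near 1 in both admission groups and an interaction hazard ratio near 1, with each confidence interval covering 1 about 95% of the time.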